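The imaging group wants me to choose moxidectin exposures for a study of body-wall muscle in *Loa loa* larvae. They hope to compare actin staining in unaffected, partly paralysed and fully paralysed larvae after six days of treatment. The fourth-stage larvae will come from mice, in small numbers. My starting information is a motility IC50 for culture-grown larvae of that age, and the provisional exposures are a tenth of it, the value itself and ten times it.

Those three doses might all give me moving larvae, and we could then mistake normal-looking muscle for evidence that paralysis leaves no mark. In heartworm, mouse-reared larvae need over a hundred times as much moxidectin as cultured ones. That is reason to check *Loa*, though it gives me no conversion factor for this species.

I will request a few mouse-derived larvae and cultured ones of equal age. Both sets go through six days in matched vehicle and at 1, 10, 100 and roughly 300 times the cultured IC50. Any concentration that comes out of solution gets dropped.

Wherever the mouse-derived larvae pass 50% immotility, I will centre a closer series. From that I can pick a dose with little effect, one near the midpoint and one that stops nearly all of them. If the midpoint is out of reach, I will report the IC50 as above the highest usable dose and tell the imagers that the fully paralysed group is unavailable.

I am booking the motility pilot first, and will assign the imaging doses from its results.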